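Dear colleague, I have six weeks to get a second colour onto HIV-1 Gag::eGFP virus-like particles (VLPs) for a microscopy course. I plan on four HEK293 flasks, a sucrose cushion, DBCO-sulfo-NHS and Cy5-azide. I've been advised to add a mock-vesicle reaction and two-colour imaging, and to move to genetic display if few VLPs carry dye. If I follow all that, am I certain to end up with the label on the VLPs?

No. The controls protect you from crediting the wrong particles, whatever causes the uneven labelling. Genetic display is only the first remedy to try, and expressed proteins enter vesicles too.

The chemistry's outcome is much clearer. In your system, most Cy5 lands on the smaller population of extracellular vesicles, and roughly one VLP in twenty shows any.

Transfect extra flasks with noncoding plasmid in week one. Set the VLP harvest to 1.22 × 10^12 total particles/mL and match the mock stock to its non-green particle concentration. Give triplicates 82.6 μM linker for 24 hours, then 35 μM dye for 12 hours, shaking at 37 °C in PBS, pH 7.4. Include linker-free controls for subtraction. Pellet through 30% sucrose, recount and quantify Cy5.

Expect the harvest's total dye divided by its vesicle count to approach the mock value, and super-resolution images to show few green particles with Cy5. Describe the bulk loading as an all-particle average. Since the course needs VLPs specifically, order a display construct now and reserve week four for scoring its particles in both colours.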